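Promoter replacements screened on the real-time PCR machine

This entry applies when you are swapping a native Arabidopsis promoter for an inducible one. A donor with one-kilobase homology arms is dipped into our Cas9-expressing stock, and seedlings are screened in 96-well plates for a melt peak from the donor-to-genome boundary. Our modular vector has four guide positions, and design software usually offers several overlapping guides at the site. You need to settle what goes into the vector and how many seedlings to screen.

1. Test each guide alone in our Cas9 stock, measuring indels in about twenty transformants per guide. Better cutters tend to give more replacements, but a ranking from an all-in-one vector may not carry over.

2. Put the best guide in one position and use no other guides. This choice matters most. When one guide already works well, extra copies or different guides may add no cutting and can reduce precise replacements severalfold. The cause is unproven.

3. Record melt-peak positives and precise alleles separately. Call a plant precise only when primers outside both arms give the correct full-length product in a conventional long PCR. A melt peak reports one junction, so a plate can show plenty of positives while usable alleles have become scarce.

4. Keep the single cassette if a few percent of transformants are precise. If targeting is poor, try the runner-up alone, three copies of the best guide, or four different guides, since this is where extras can help. Also consider extras if guides cannot be tested. Repeating the same U6 promoter appears acceptable. Always dip the original construct alongside, so that batch differences do not mislead you.

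5. Screen about 3/p transformants, where p is the precise fraction, for a 95% chance of at least one replacement. At 2%, that is 150 seedlings. Using the melt-peak fraction would leave you short.

6. If you added cassettes, check that both indel frequency and precise yield rose. Compare precise counts with Fisher's exact test, or test the trend across cassette numbers, because a difference of a few plants can be chance.

This is a working rule from limited evidence, and results differ between labs. It may not hold with stronger Cas9 expression, in other species or for knockouts, so use the parallel dip to check it at your locus.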